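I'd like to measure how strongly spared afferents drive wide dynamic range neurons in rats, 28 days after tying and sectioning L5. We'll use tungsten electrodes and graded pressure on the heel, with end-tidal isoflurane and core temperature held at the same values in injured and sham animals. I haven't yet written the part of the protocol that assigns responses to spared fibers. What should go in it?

Anesthesia is the usual worry with these neurons, but you are holding it steady across groups.

What needs attention is the month during which the lesion is left to itself. Cutting a peripheral nerve leaves its cell bodies able to send out replacements, and these can find a path around a blockage. Pressure on the heel could then reach your neuron by both spared and regenerated fibers, and you would attribute too much drive to the spared ones.

This happens with rat L5. Axons can skirt a perfectly tight knot, conduct from the sciatic nerve at two weeks and reach the paw at three to four. By day 28 they can respond to pressure on the heel, so your protocol has to interrupt them.

Expose the old injury and examine the ventral side of the ligature under a dissecting microscope. The new nerve starts out translucent and is easy to overlook. Collect a pressure series, then free the stump and cut it, together with all regrowth, at the original site. Repeat the series straight afterward. Finally, cut L5 dorsal root filaments centrally, 30–50 µm thick, and sample most of the root while stimulating the sciatic nerve. Nothing should be evoked. This check is destructive, which is why it comes last.

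Assign only the second pressure series to spared fibers, and present the first beside it. Re-cutting at this stage removes nearly all spontaneous L5 firing too, so the difference may include a change in dorsal horn excitability.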